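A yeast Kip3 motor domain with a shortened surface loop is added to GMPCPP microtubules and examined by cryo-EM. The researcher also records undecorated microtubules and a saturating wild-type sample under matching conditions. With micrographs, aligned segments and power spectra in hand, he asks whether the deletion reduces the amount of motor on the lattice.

**Would a weaker 80 Å layer line answer his question?**

No. Heads that stay bound but shift position also weaken it.

**What should he measure instead?**

He should sum segments irrespective of decoration, average axially, scale to tubulin and integrate the whole outer halo, M. Coverage is approximately (M − M_bare)/(M_saturated − M_bare).

**What would a substantial halo with a weak line mean?**

It would indicate that the motor binds well but is disordered. Since the ratio still needs validation, he should confirm binding through co-sedimentation, keeping nucleotide and buffer unchanged.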